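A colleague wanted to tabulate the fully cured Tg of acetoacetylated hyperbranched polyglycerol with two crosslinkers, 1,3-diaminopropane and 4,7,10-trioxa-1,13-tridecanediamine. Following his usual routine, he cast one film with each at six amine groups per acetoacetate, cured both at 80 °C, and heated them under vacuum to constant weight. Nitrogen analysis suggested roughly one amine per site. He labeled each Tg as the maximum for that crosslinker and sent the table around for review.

The ether diamine entry is reasonable, but the diaminopropane entry is probably below the true maximum. The routine assumes that stripping converts every singly attached diamine into a bridge or removes it. A pendant amine may also add to its own enamine, forming a ring three atoms larger than its spacer. For the ether diamine, that would be an unlikely sixteen-membered ring. For diaminopropane, it is a favorable six-membered aminal, which occupies an acetoacetate without crosslinking and apparently survives hot vacuum.

Neither constant weight nor the nitrogen figure settles the matter, because neither shows whether chains are connected.

The essential revision is a diaminopropane feed series, for example 1.0, 1.2, 1.4, 1.8 and 2.5, processed like the existing film. He should tabulate the highest Tg with its feed, which will probably be near 1.2.

The aminal mechanism is inferred from limited evidence, so he should also compare rubbery moduli and take infrared spectra before and after stripping. An ester band returning at 1739 cm⁻¹, with a band near 1238 cm⁻¹ and no ketone at 1714 cm⁻¹, would support it.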